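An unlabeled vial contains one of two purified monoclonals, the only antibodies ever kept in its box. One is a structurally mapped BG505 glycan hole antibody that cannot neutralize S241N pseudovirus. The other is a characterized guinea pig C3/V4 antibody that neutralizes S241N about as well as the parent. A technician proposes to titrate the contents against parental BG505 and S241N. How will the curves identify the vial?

A neutralization curve shifts when a mutation interferes with the antibody being tested. A mutant therefore distinguishes two antibodies whenever it is known to affect just one.

Let R be the IC50 against S241N divided by the IC50 against the parent. Any error in the vial's assumed concentration multiplies both values equally and cancels. The C3/V4 antibody predicts R near one. The hole antibody predicts a much larger R, or a lower bound if the mutant curve never reaches half inhibition.

Ambiguity arises when several candidates predict the same shift. For an unknown antibody, P291S loss could reflect either the hole or guinea pig C3/V4, and S241N loss could reflect either the hole or the fusion peptide. Such a sample needs a wider panel and a confirmed footprint. This vial has only two possible identities, both already mapped, and their predictions differ.

Run the two viruses in duplicate with the usual VRC01 control. Label the vial as the hole antibody if it neutralizes only the parent, and as the C3/V4 antibody if the curves roughly coincide.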